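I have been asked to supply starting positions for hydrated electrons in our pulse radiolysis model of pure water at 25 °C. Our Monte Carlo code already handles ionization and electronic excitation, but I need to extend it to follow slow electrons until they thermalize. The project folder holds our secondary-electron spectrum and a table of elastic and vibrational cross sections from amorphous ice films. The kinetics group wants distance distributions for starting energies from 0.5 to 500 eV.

Most people would load the whole ice table and scatter isotropically. I can keep its vibrational losses, but its elastic values, even when correctly read as momentum-transfer cross sections, randomize direction too slowly for the liquid. My electrons could end up several times too far away, especially below 20 eV. A multiplier might repair one energy range, but it would leave others wrong.

My main job is therefore to replace the elastic data below 100 eV. I need mean free paths derived from liquid-microjet photoelectron measurements and ab initio calculations, with their matching angular distributions. I will convert them using σ_el = 1/(nλ_el), where n = 33.4 nm⁻³. At each energy, I will invert the cumulative distribution of (dσ/dΩ)sin θ to draw θ, and draw the azimuth uniformly. Then σ_el(1 − ⟨cos θ⟩) should reproduce the liquid momentum-transfer cross section, roughly 3–10 times smaller than σ_el.

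Below the tables, I will let elastic scattering keep rising toward zero energy, while the vibrational cross sections peak near 1 eV and fall. I will vary both extrapolations and distrust classical trajectories below 0.1–0.2 eV.

Labs report mixed results with this approach, so I need my own checks in three regimes. Below 2.5 eV, I will use photoinjection distances. At 8–14 eV, and then with our full spectrum, I will use the radiolysis root-mean-square separation of about 7–8 nm, multiplying any Gaussian spur width by √3. Above a few hundred eV, continuous-slowing-down ranges give an approximate check.

If distances stay long around 5–15 eV, I will examine transient anion capture before touching the elastic data. I will end captured tracks locally, starting from gas-phase dissociative attachment divided by about seven, plus short-range autodetachment. That strength is fitted to these same benchmarks, so agreement cannot prove the mechanism. The kinetics group will get results with and without capture.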